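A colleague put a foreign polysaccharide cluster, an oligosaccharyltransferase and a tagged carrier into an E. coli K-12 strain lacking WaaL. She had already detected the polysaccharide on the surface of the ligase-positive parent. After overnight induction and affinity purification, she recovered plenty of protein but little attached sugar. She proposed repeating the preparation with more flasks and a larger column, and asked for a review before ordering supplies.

The surface staining establishes that the glycan is synthesised, but it leaves transfer efficiency open. A larger preparation could mostly deliver more unmodified protein.

She should first quantify conversion on an unsaturated anti-tag blot, dividing the background-corrected ladder signal by the sum of ladder and unmodified band. The ladder must react with glycan-specific serum and vanish without the transferase. Some waaL-only hosts convert most of their carrier, and such a host can stay.

If hers converts little, she should try removing wbbH through wbbL before buying anything. Although K-12 makes no O-antigen, it retains O-antigen genes that can suppress foreign glycosylation, costing around tenfold in sugar yield in a susceptible system. Lambda Red followed by marker excision will do the job. She must preserve wecA and check that her pathway borrows none of the enzymes being removed.

Evidence for the benefit covers few systems, and the responsible gene is unidentified. She should therefore grow parent and mutant with the same plasmids and induction, measure conversion and purified conjugate sugar per litre, and size the column from the better host's yield.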